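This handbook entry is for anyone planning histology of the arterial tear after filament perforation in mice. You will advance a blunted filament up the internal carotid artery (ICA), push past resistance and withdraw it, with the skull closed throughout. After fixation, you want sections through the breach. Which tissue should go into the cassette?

The usual choice is the bifurcation alone, which can miss the tear. The filament can pierce the proximal intracranial ICA or the proximal anterior cerebral artery (ACA).

1. **Record the site as unknown.** Resistance does not locate the exit. Proximal ICA punctures can make up half or more of those in freshly euthanized mice. They also occur in live mice, at a frequency that isn't established.
2. **Keep the whole intracranial ICA from the carotid canal onward, with a middle cerebral artery stump and the proximal ACA.** This matters most, because it covers the known sites at little cost. Try it first, although how reliably it recovers an intact tear is unknown.
3. **Section from the proximal end.** This takes you through the stretch that bifurcation sampling omits.
4. **If you find no complete breach, examine the stump in the skull base, or try decalcifying bone and artery together.** The tear may have stayed behind.

Trim to the bifurcation only when you have seen the filament exit there in that animal.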